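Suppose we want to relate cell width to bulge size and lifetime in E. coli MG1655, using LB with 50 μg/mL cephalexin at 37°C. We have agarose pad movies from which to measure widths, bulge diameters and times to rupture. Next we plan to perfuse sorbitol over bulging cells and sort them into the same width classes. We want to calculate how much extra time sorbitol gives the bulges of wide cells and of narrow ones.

Measure each width class against a flow-only control with the same device, flow rate, cephalexin and medium switch, but no sorbitol.

To see why, take one class. Call its mean bulge lifetime P on pads, F under flow alone, and S under flow with sorbitol. The obvious subtraction gives:

S − P = (S − F) + (F − P).

The last term is the device's contribution. It cannot be assumed to vanish, because perfusion alone lengthens average bulge lifetime in this system. Only S − F belongs to sorbitol, so calculate that for each class.

The likely source of the device term is that flow detaches some bulges, which can persist without growing. Try scoring detachment as its own outcome, noting each separation and reporting the detached fraction beside the lifetimes.

Is all this sure to work? You can rely on the matched control to isolate sorbitol, whatever causes the device effect. Separate scoring is only worth a try, since it isn't established that it closes the gap with pads. Collect F in every experiment, and plot S − F against width.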